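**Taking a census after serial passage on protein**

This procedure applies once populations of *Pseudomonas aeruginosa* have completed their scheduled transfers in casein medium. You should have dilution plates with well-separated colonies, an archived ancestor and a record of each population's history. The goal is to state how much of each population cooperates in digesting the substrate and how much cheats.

Most people reach for milk agar and count every halo as a cooperator. That overlooks rpoS mutants, which clear milk with LasB but depend on others for the aminopeptidase PaAP. Up to about one cell in four may be miscounted this way.

1. **Array fresh colonies with wild-type, lasR and rpoS controls.** All scores are relative to these. Incubate at 37°C.
2. **Test every colony on N-acetyl-L-glutamate (NAG).** This uncovers the hidden class. Allow 24 hours on M9 agar with 0.5% NAG and 0.5% sodium pyruvate. Omit ammonium, which would bypass the test. Weak growth counts as negative.
3. **Test LasB and LasR to separate the other classes.** Use 4% skim milk in quarter-strength LB agar for 18 hours, and M9 agar with only 0.1% adenosine for carbon for 48 hours.
4. **Combine the scores, since no plate suffices alone.** In milk/adenosine/NAG order, +/+/+ is a provisional cooperator. Pool +/either/− (rpoS-type), −/−/+ (lasR-type) and −/−/− (doubly deficient) as cheaters. Keep +/−/+ apart, as it often reflects partial LasR function. Redo other patterns.
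5. **Recheck unclear isolates and some positives in NAG broth.** Partial mutants can pass on plates. From OD600 0.05, expect about 1.3 for wild type and less than 0.1 for nulls after 18 hours.
6. **Sequence rpoS, lasR and psdR in a sample that includes cooperators.** Checking only negatives cannot reveal missed cheaters. Nonsocial psdR mutations can sweep within days and improve peptide uptake.
7. **Confirm each class's behavior on casein over 24 hours.** Plates only predict it. With m = ln(final CFU/initial CFU)/time, a cheater shows poor growth alone and w = m(isolate)/m(cooperator) above 1 when marked and mixed 1:99 with a cooperator of the same psdR background.

NAG growth is an indirect marker supported only by a little work in PAO1, so use steps 5 to 7 to revalidate it in any other strain. RpoS loss does not imply cheating in media that need no external protein digestion.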